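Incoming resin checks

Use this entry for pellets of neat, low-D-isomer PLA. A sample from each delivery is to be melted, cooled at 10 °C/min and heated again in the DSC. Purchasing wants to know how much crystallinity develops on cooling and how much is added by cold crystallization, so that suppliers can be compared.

Most analysts would read the weak, low cooling peak and the exotherm before melting as α′, and here they would be right. Those signs deceive when about 15 wt% PEG 1000 is present: that blend cools to α, and the α′ enthalpy overstates its cooling crystallinity by around 30% of the correct value. These pellets contain no PEG, and diffraction supports α′ for both steps in neat PLA.

1. Extrapolate the melt baseline for each scan, because the liquid is the zero-crystallinity reference.

2. Integrate the cooling signal from the melt to T (°C), just below the peak, and divide by sample mass, since it is all PLA.

3. Divide by Δhα′ = 20.9 + 0.74T − 0.0011T² J/g, which allows for the enthalpy changing with temperature.

4. Repeat for reheating, integrating between the melt and a T after cold crystallization but before the pre-melting exotherm, where α′ converts to α.

5. Subtract the cooling fraction to isolate the reheating gain, and send purchasing both figures on the α′ basis.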